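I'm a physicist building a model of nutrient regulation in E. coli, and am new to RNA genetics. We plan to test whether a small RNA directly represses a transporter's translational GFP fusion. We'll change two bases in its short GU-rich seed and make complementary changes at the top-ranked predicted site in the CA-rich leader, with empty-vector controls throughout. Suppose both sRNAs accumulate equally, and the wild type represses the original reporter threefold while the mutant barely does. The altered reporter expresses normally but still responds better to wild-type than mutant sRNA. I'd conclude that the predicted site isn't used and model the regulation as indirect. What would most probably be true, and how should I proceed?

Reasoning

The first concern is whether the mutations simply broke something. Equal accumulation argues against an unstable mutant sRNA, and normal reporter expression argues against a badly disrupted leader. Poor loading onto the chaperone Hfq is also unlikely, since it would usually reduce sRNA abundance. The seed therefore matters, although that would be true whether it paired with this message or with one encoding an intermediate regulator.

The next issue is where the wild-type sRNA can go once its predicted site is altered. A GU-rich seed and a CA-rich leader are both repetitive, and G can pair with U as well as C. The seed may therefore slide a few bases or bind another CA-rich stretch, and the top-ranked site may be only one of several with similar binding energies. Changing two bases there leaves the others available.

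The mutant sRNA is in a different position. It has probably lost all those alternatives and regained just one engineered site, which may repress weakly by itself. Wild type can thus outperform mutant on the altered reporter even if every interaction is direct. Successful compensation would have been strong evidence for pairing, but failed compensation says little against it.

What would give the mutant sRNA a fair test? If one restored site is too weak, destroying the others cannot help. They must be restored too. The likeliest reading, though unproven, is that the same seed pairs at two contributing sites, including the predicted one, so the regulation should not yet be modelled as indirect.

The next step is to mask the top hit and search the leader and early coding sequence again, allowing GU pairs. Then build reporters compensated at the best additional site alone and at both sites, the latter carrying four base changes, sparing the Shine-Dalgarno core and start codon. Test these and the existing reporters with both sRNAs, each against its own empty-vector control.

If only the double reporter responds well to mutant sRNA and escapes wild type, pairing is direct and both sites contribute. If the second site alone gives a clean switch, that is the main site. If joint compensation also fails, misfolding, a wrong prediction or an intermediate deserves attention.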